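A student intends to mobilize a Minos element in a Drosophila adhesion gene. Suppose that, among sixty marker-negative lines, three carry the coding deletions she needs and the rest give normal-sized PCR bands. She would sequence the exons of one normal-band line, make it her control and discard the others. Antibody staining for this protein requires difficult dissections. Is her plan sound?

1. What could a quick reading of the gel get wrong? It could pass a mutant as her control. Fully excised Minos lines can lack detectable protein without any coding change.

2. Must she stain all sixty? No. PCR has supplied her alleles, the assay is hard, and staining everything isn't established as the better first screen.

3. What should she change? Before discarding the spares, she should stain control homozygotes with a validated antibody beside wild type and a null. Reproducibly low signal calls for complementation tests against a deficiency and an independent null. She should proceed with a line showing normal protein and phenotype.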